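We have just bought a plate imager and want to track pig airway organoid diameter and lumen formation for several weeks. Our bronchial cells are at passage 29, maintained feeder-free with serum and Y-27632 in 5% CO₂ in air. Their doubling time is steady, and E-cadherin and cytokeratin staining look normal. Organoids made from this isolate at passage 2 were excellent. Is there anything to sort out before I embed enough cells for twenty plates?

First, raise a replacement stock at 2% O₂, beginning at isolation. Pig airway cells carried this long in room air make organoids that almost always disintegrate. Normal growth and staining cannot reveal the problem, and success at passage 2 does not predict passage 29. Putting the embedded cells into low oxygen will not repair them.

Use a humidified 37 °C incubator supplying 2% O₂, 5% CO₂ and balance nitrogen. Passage on collagen I in 3:1 DMEM:F12 containing 10% serum, standard cFAD supplements and 10 µM Y-27632. When you embed for differentiation, switch to ambient oxygen and retain the inhibitor, which favors larger, intact organoids. Your imager therefore needs no oxygen control.

Freeze stocks along the way. Before filling twenty plates, watch a few wells per donor at your working passage for at least three weeks, with and without inhibitor, and stain for cilia and mucins. Include your present line as a check, because this advice rests on limited evidence. Even intact late-passage organoids will probably differentiate less than your early ones.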